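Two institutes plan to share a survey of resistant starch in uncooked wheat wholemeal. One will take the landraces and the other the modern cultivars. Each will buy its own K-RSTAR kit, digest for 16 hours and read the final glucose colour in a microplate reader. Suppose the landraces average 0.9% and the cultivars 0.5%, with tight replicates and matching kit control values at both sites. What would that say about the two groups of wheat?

A change in the pancreatic α-amylase lot is enough to double the resistant starch measured in uncooked wheat wholemeal, even when the labelled activity is identical. Kit controls and purified high-amylose bread wheat starch can remain almost unaffected.

**Question 1. Would the result show that landraces contain more resistant starch?**

It would not yet show that. If the institutes receive different lots, wheat group and lot change together, and the lot could account for the entire gap. Tight replicates demonstrate repeatability, while matching controls demonstrate agreement on the control material. Using a plate reader makes no difference, since it only measures glucose from the starch that digestion has left behind.

**Question 2. How could the institutes find out whether their figures are comparable?**

They should first compare the lot numbers on their amylase bottles. If these differ, they should proceed as follows.

1. Bring both lots to one bench.
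2. Take a well-mixed sample of each kind of wholemeal being compared, along with one kit control.
3. Digest each in triplicate with each lot, keeping all other reagents and conditions the same.
4. Compare the lots separately for each material.

A flour that moves while the control stays still reveals a lot effect that the control misses. Movement in both points towards general enzyme strength or preparation. Either outcome rules out pooling. If neither moves, the lots are comparable for that flour, within the precision of the test.

**Question 3. If the lots disagree, can one institute simply rescale its values?**

A common factor is justified only after checking that the flours shift alike, and the kit control cannot supply it. The direct solution is to reserve one recorded lot and reassay landraces and cultivars together, with a reference wholemeal beside the controls in every run. The institutes should base their conclusion on that comparison.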